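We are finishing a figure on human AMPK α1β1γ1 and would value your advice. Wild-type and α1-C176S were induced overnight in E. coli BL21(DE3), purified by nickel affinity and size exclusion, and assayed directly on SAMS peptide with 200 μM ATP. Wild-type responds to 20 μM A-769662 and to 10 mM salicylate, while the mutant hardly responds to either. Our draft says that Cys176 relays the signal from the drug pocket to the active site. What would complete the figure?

The figure needs a comparison at equal β1-Ser108 phosphorylation before it can support that claim. Expect around 60% occupancy in bacterial wild-type through autophosphorylation, and essentially none in C176S. Both drugs use a pocket stabilised by this phosphate, so your result could arise with signal transmission fully intact.

Begin by verifying the construct numbering: Cys176 should be the second residue after conventional Thr172. Then build four panels.

Panel A should document the starting material. Probe equal loads of both untreated complexes for pSer108, pThr172, α1 and β1, alongside a CaMKK2-treated wild-type control. I expect comparable subunit levels, no pThr172 in the untreated pair, and pSer108 missing from the mutant. Measure your own wild-type occupancy, since the evidence is narrow and growth conditions may change it.

Panel B should test the untreated mutant with vehicle, AMP, A-769662 and both activators. Synergy would show that it retains allosteric regulation without Cys176.

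Panel C is the decisive one. Incubate each complex with CaMKK2 and MgATP, so that Thr172 phosphorylation enables Ser108 autophosphorylation. Choose the duration from a time course in which both signals reach a plateau. Where possible, verify the match by mass spectrometry, because C176S could disturb the pThr172 epitope. Now repeat your drug assays and test AMP alone. The mutant should respond to AMP and A-769662 individually. Dephosphorylating both complexes is another way to obtain a matched pair.

Panel D should separate the two sites. Expose C176S to ULK1 and MgATP, starting with 30 minutes, and show that pSer108 appears while pThr172 stays absent. Test 20 μM A-769662 and 10 mM salicylate against a control incubated without ULK1. Treat a C176S complex carrying β1-S108A in parallel, because ULK1 phosphorylates additional sites.

If phosphorylation restores the response, revise the draft to say that C176S prevents Ser108 autophosphorylation during bacterial expression.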